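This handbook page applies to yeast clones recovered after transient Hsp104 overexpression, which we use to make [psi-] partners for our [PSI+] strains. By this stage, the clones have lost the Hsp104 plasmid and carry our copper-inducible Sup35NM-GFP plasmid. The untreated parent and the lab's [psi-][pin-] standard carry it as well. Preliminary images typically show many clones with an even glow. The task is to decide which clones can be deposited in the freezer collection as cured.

Read these images in the conventional way, with diffuse clones scored as [psi-] against the controls. That reading breaks down with Sup35NM-mCherry, which tends to look diffuse whether or not the prion is present, probably because it sheds soluble fluorescent fragments. Our plasmid encodes the GFP fusion, which shows existing aggregates, so no replacement reporter or fragment analysis is called for.

1. Culture the clones beside the untreated parent and the negative standard. Sharing the medium, growth phase and construct makes their images directly comparable.

2. Induce every culture with 50 µM copper sulfate, and stop as soon as the parent has distinct foci. The aim is to label aggregates that are already there. Prolonged overexpression can create new ones.

3. Photograph the parent first, then keep those settings for the rest. Its foci demonstrate that the assay is working that day. If it has none, correct the induction before scoring any clone.

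4. Calculate the percentage of fluorescent cells with foci in each culture, using several fields. A single cell can mislead, whereas a percentage can be placed against both controls.

5. Log rings and rods in a separate column. Hsp104 overexpression generally leaves [PIN+] in place, so a cured clone from a [PIN+] parent may begin forming new aggregates during induction. These shapes should not be counted as retained [PSI+].

6. Mark clones that match the negative standard as cured, and set aside those that match the parent. With this reporter and a working positive control, an even glow is good evidence of loss.

7. Complete the normal deposit check on an uninduced culture by semi-denaturing agarose electrophoresis, with the parent alongside. Absence of SDS-resistant Sup35 confirms the call independently of microscopy.

8. Freeze cells that were never exposed to the inducer, because overexpressing the reporter can itself give rise to [PSI+] in [PIN+] cells.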